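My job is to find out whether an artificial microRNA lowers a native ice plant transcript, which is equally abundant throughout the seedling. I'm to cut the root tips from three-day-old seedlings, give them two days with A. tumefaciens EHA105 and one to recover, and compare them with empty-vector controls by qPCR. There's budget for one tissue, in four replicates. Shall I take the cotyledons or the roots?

The roots appeal to me because that's where the blade goes. But that is a reason based on my handling, and it says nothing about which cells will make the product. An intervention can improve the overall response while the tissue it touches stays silent. If I measure there, an active reagent can look inert.

In my assay, that silence would be easy to miss. The native target would amplify nicely from roots in both groups, I'd see little difference, and I might reject a good microRNA that had scarcely been expressed in my sample.

What's known for this strain and age is that expression is mostly in the cotyledons, with no GUS staining in roots, although cutting the tip does increase the number of positive seedlings. Perhaps wound compounds stimulate the bacteria while tissue susceptibility sets the location, but that's untested.

I'll keep the cut and take cotyledons. After the recovery day I'll blot and freeze four pools per construct, leaving out hypocotyls and roots, and stain a companion batch given intron-containing GUS. About three quarters of seedlings should have expressing cotyledons, but far fewer cells may express, so even if I detect the microRNA's precursor in those same cotyledon pools, a weak knockdown won't show that the microRNA is ineffective.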